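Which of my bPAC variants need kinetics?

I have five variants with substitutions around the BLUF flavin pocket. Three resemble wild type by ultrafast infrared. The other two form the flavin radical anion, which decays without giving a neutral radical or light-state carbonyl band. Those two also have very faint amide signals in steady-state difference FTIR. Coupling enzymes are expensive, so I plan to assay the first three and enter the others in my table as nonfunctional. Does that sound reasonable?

Assay all five under continuous light. A variant with those spectra can still have a kcat/KM close to wild type, because each measurement has its own way of missing function.

The ultrafast experiment sees what one excitation yields. Under a lamp, molecules get repeated chances to switch. For two states, the lit fraction is f = ΦσI/(ΦσI + 1/τ), with quantum yield Φ, absorption cross-section σ, photon flux I and lit-state lifetime τ. If that lifetime is seconds, an undetectable yield can build a sizable population. FTIR, meanwhile, reports f(light) − f(dark), so anything already in a lit-like conformation is subtracted away.

Here is what I would do, with wild type alongside.

1. Take visible spectra in the dark and during sustained illumination. A flavin red shift of just a few nanometers hints at activity, although it cannot replace the assay.
2. Measure turnover with the lamp on throughout. Couple pyrophosphate release to NADH oxidation and read at 340 nm. This is the step that decides your table entry.
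3. Measure absolute dark rates. A raised rate suggests a pre-activated population, which would reduce both the FTIR signal and the fold activation.
4. Titrate ATP and fit v = kcat[E][S]/(KM + [S]), where [E] is enzyme and [S] is ATP concentration. List kcat, KM and their ratio, since a lower KM can conceal slower turnover.
5. Verify the rates with quenched reactions, adding the coupling reagents only after illumination.

Until then, label the two "no light state detected by infrared, activity not determined."

The evidence behind this warning is narrow. It does not tell us how often such spectra mislead, and low yield and dark pre-activation remain proposed explanations. Your two variants could well be inactive, but you need their rates to say so.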